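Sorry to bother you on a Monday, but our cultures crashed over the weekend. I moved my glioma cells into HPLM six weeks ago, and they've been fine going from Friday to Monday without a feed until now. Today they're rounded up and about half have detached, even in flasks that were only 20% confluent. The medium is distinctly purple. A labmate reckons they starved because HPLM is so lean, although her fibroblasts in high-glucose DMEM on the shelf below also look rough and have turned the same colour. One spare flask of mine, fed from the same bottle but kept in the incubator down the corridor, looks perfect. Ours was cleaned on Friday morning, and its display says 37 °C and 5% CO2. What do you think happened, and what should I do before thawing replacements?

Your incubator most likely lost its CO2 after Friday's cleaning, and the medium became alkaline enough to kill the cells. Purple medium in two different cultures points to high pH, while your healthy spare argues against starvation or a bad bottle. The display can read 5% if the sensor is wet or miscalibrated, or if it is showing the setpoint.

Before thawing anything, I would do the following:

1. Move surviving cultures to the corridor incubator, replace their medium with warm, equilibrated medium, and warn the other users.
2. Measure CO2 with an independent analyser or Fyrite kit. Failing that, put a dish of the same cell-free medium in each incubator for three to four hours. If only yours turns pink or purple, its CO2 is low.
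3. Ask whether the sensor was wiped, unplugged or zeroed, or a heat cycle was run. Check the cylinder, valves, tubing and door seal too, although a supply failure alone should give a low reading.
4. Refill the water pan if needed, since humidity affects thermal conductivity sensors. Let temperature and humidity settle overnight, then recalibrate according to the manual.
5. Confirm that it holds 5% CO2 and 37 °C for 24 hours by independent measurement, then try an expendable flask. Call for service if the readings drift. If cells still suffer at normal pH, suspect disinfectant residue, and rinse and air the chamber and pan.

You may not need to thaw at all. Expand the healthy spare, which preserves your six weeks of HPLM adaptation, and freeze several vials as soon as you can. Keep the stressed survivors only as a backup, since losing half the population could change their behaviour in experiments.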